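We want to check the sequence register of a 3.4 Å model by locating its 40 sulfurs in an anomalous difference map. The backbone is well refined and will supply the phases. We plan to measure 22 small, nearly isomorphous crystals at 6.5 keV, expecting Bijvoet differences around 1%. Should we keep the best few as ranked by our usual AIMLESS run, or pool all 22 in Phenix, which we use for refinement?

Model bias would be many people's first thought, but the peak positions come from measured anomalous differences, which backbone phases are unlikely to mimic. The delicate part is that you would be selecting samples by an effect so faint that the processing can conceal it. When errors left by normalisation are as big as the effect, a poor score says little about the sample, and selection mostly throws away observations.

Your ranking could therefore discard crystals that carry real sulfur signal. The map would have weak or missing peaks, and you might doubt a correctly placed methionine, or leave a register error undetected.

I would pool them, specifically with phenix.scale_and_merge. In sulfur substructure searches, it can reveal most sites from data that give very few after AIMLESS, probably because its local scaling and anomalous weighting protect the differences. That experience is confined to one protein, and a benefit to your map is an inference, so check it. Supply all 22 sets unmerged, on the same indexing as the model, with Friedel mates separate. Calculate maps from this merge and from the conventional one with identical phases, and compare peak heights at sulfurs whose positions you already trust. Keep every crystal unless a subset is clearly better. If peaks remain faint, then add long, low-dose sweeps, working towards a multiplicity of about 250.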